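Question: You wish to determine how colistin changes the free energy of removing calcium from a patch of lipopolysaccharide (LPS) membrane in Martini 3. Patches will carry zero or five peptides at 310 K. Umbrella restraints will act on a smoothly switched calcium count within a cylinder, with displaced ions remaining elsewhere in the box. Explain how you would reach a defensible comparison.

Model answer: One might fear a changing net charge, but the ions stay in the box, so the total is constant.

The harder issue is that the coordinate specifies composition while leaving physical state unobserved. Two systems with equal counts may be fluid in one case and glassy in the other, because whatever distinguishes them can also move the boundary between those states. Their free-energy difference would then be misassigned to binding.

In Martini 2, depleting calcium can freeze LPS sugars, ions and water, and colistin advances the onset. This may explain why the peptide appears to hinder displacement there, whereas limited atomistic evidence suggests slight assistance. Martini 3 has different interactions and cannot be assumed either to freeze or to be exempt.

I would therefore test every window before comparing profiles. I would prepare separate lateral density maps for calcium, LPS core and headgroup water, each averaged over the closing microsecond, and plot mean phosphate fluctuation against calcium density. An unbiased membrane without peptide would define normal mobility. Freezing, if present, should show as sharpened maps together with reduced fluctuations. I would mark any such ranges, interpret differences only where both patches remain mobile, and check the direction with atomistic runs examined in the same way.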